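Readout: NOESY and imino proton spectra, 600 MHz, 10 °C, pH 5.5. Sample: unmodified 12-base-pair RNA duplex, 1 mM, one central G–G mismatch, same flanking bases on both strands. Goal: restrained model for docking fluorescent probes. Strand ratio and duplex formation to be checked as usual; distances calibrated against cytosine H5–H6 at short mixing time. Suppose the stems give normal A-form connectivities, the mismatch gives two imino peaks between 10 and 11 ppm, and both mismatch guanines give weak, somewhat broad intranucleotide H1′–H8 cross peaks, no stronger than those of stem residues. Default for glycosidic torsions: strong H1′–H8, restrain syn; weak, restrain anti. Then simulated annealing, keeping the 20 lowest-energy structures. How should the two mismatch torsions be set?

The H1′–H8 distance is about 2.5 Å in a syn guanine and 3.7 Å in an anti guanine. With sixth-power distance dependence, syn gives roughly ten times the NOE, comparable to cytosine H5–H6. Short mixing times limit spin diffusion, so the default works provided each residue holds one conformation and its signal is fully observed.

That condition is doubtful here. A G–G mismatch commonly pairs one syn base with one anti base, and two imino peaks at 10 to 11 ppm are compatible with such pairing, although they do not establish it. With the same flanking bases on both strands, neither guanine has an obvious reason to be the syn partner. Syn–anti and anti–syn forms could therefore have similar populations and interconvert.

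Fast exchange alone would not explain the weak peaks. A guanine that is syn half the time would give about (10 + 1)/2, or five to six times, the anti intensity. Sharp, weak peaks would thus support anti–anti.

These peaks, however, are broad. An H8 shift difference of 0.5 ppm is 300 Hz at this field, so exchange at hundreds to thousands of events per second could add tens of hertz or more to the linewidth. Broadening by only two- to threefold in each dimension lowers a cross peak's height four- to ninefold, enough to erase the expected excess. Integration may not restore it, because broad wings disappear into the noise. On the slower side of exchange, the visible peaks could also be the anti components, with their syn counterparts broadened or unassigned. The cytosine calibration corrects for neither effect, and two imino peaks do not exclude exchange, since they could represent either two states or two inequivalent guanines.

Weak intensity therefore cannot establish anti at this site. Exchange remains unproven, but imposing anti on both residues would exclude it from all 20 structures, and their agreement could conceal an incorrect docking surface.

Both mismatch torsions should be left unrestrained, with the intensity-derived distances involving their broadened protons also omitted, since these would reimpose anti. Start the annealing from syn–anti, anti–syn and anti–anti geometries, and carry each family that fits the remaining data into docking, treating the exchanging syn–anti pair as the working expectation.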